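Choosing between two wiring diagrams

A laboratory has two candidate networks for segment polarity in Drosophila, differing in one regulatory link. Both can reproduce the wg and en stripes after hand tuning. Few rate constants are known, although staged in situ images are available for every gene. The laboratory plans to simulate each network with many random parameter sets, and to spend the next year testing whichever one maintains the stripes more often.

The stripes arise in cells that already express ci and ptc. A simulation that starts these genes and their products at zero therefore contains an interval the embryo never experiences, during which WG can activate en before the repressor CN has built up. Since the network is multistable, the mistake can be permanent. Success rates may fall severalfold, and the two networks need not suffer equally.

Prepare the start afresh for each network and each parameter set, because background levels depend on both.

1. Use the images to list the species already present, here ci, CI, CN, ptc and PTC.
2. Isolate their equations in one cell, fix EN and HH at zero, and solve for all five derivatives equal to zero. Use a root finder, as this subnetwork can oscillate, and vary the guess to check uniqueness.
3. Give the solution to all cells outside the en stripe, including wg cells. Keep these species at zero in en cells, where EN represses ci.
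4. In each four-cell repeat, set wg and WG to 1 in one cell, and en and EN to 1 just posterior to it. Leave the rest, including hh, at zero.
5. Optionally, solve the linear WG transport and decay equations with wg held at 1, and use those pools. Expect little extra benefit.

Next, compare steady-state levels with the relevant half-maximal constants K. Intracellular WG must exceed K for wg autoactivation in the wg cell and, counting imports, stay below it next door. Extracellular WG at the en cell must exceed K for en activation. CN in cells without EN must exceed K for en repression. If many sets pass but fail in simulation, suspect the start.

Report each network's success under both starts, using identical draws. Steady state only approximates early expression and eases the task, so never apply it to species that are absent or whose induction is under test.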